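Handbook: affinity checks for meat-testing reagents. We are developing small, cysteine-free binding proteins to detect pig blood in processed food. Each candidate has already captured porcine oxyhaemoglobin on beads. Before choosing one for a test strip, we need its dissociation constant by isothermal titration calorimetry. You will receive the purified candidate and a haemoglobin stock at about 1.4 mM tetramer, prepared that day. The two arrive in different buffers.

The usual way to match buffers is overnight dialysis in plain saline, but with millimolar oxyhaemoglobin this can abolish binding, even at 4 °C. Superoxide and peroxide from autoxidation probably damage the contact surface, so a good reagent looks useless.

1. Dialyse both proteins overnight at 4 °C in phosphate-buffered saline with fresh 1 mM β-mercaptoethanol (70 μL per litre). This protection matters most, since later addition may not undo damage.
2. Inject 2 μL portions of 1.3 mM tetramer into 130–200 μM candidate at 25 °C. Dilute only with dialysate to keep the buffers matched.
3. Subtract a full haemoglobin-into-dialysate run, because tetramers splitting into dimers give their own heat signal.
4. Before rejecting a candidate, gel-filter fresh proteins into one buffer and promptly inject 600–800 μM candidate into 20–40 μM haemoglobin, subtracting a candidate-into-buffer blank. This avoids concentrated storage and can work without reductant.

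The evidence for protection is narrow and may not extend to pig haemoglobin. Check by testing one binder against portions dialysed with and without reductant.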